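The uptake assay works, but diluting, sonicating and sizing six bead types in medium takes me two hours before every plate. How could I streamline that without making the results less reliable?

The biggest saving is to stop sizing every bead before every plate. Validate a fixed preparation on three separate days, then move to spot checks.

1. Make single-use working aliquots in sterile water at 20 to 100 times the final concentration, matched so that every bead needs the same volume. Keep them at 4 °C, never frozen, and confirm that size holds over the storage period.
2. Compare sonication once against vortexing alone for each bead, sizing in medium. Well-dispersed stocks may not need it, and sonicating aminated polystyrene in serum-containing medium can itself cause aggregation. Sonicate those that benefit together in a bath for about five minutes, with a fixed rack position and water level.
3. Dilute into medium just before dosing, using a deep-well plate and multichannel pipette. Keep the delay and serum lot constant, since both affect the protein corona.
4. Size only the most troublesome bead and one other in rotation. Set limits from your validation, for example within 15% of the usual diameter, and check all six if either fails.
5. Recheck the full panel with each new bead lot, serum lot or batch of aliquots.

That should bring you to roughly 30 to 40 minutes. Avoid storing beads in medium, where they can slowly aggregate. If you need sizes for every plate, measure the leftovers during the uptake incubation, and keep one reference bead on each plate to reveal drift.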